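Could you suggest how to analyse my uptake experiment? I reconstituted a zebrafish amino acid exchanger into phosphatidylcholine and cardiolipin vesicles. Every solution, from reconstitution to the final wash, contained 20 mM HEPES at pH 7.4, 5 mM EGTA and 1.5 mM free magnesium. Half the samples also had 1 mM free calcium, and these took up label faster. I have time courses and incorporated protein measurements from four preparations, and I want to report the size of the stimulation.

Fit the early, linear part of each time course and divide the slope by the moles of incorporated protein. Calculate the ratio of the calcium rate to the EGTA rate for each preparation, then report the geometric mean with its confidence interval.

Such ratios can mislead when chelation leaves anionic vesicles in low-salt buffer without divalent cations, because calcium may then restore uptake simply by stabilising the membrane. Your vesicles had 1.5 mM free magnesium throughout, so they never lost those counter-charges. The ordinary comparison is appropriate, and you can analyse the data as they stand.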